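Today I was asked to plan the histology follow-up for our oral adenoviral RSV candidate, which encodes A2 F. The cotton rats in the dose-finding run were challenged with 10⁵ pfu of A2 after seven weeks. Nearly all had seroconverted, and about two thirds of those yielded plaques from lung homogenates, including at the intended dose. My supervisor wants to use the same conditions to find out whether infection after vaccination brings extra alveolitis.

The most informative rats in these experiments carry both vaccine-induced antibodies and replicating lung virus. When matched protection is nearly all-or-none, as with injected Ad26 prefusion F, they are scarce, and obtaining them takes marginal dosing combined with a subgroup B challenge. Here, most of our seroconverters already become infected with A2, so that shortage does not arise. I will retain the strain, inoculum and doses, calculate numbers from our observed yield, and compare alveolitis in infected responders with the usual positive and negative controls.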